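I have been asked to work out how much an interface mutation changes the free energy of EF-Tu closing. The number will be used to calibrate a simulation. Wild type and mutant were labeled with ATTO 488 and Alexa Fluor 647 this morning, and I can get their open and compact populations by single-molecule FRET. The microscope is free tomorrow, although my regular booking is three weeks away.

Normally I would freeze aliquots until my booking, but thawed, labeled EF-Tu can unpredictably gain a population at efficiency 0.9–1, even after flash-freezing in 25% glycerol. Counting it as compact would corrupt ΔG = −RT ln(compact/open), and the error need not cancel between proteins. I will keep both on ice in the dark and measure tomorrow, recording GDP references. Only backups get frozen. Since the artifact's frequency is unknown, each thawed tube needs a GDP check. If its fraction above 0.9 exceeds the reference by more than fresh replicates vary, I will label again.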